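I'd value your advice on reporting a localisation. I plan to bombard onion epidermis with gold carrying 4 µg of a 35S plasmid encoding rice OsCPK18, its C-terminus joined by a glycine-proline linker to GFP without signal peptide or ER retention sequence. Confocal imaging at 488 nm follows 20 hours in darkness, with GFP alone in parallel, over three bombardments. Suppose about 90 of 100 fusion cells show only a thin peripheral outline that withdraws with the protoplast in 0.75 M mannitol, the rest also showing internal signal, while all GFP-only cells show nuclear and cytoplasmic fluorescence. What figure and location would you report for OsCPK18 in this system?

I first wonder whether GFP could be choosing the location. It has no targeting sequence here, and alone it gives nuclear and cytoplasmic fluorescence in every cell, so it is very unlikely to create an exclusive outline in 90% of fusion cells. The fusion is roughly 85 kDa against 27 kDa for GFP, which could slow nuclear entry, but size would not clear it from the cytoplasm. The C-terminal tag also leaves the N-terminus free for the myristoylation and palmitoylation that commonly anchor these kinases.

Could the outline be something other than plasma membrane? An onion cell is a few hundred micrometres long, and its vacuole squeezes the cortical cytoplasm to roughly a micrometre or less, against an optical resolution of roughly 0.25 µm. A rim alone is therefore ambiguous. However, a soluble protein would also fill transvacuolar strands and the pocket around the nucleus, ER would show a network and nuclear envelope, and tonoplast would curve around the nucleus's inner face. Cells showing only an outline fit none of these well. Mannitol at 0.75 M exerts roughly 1.8 MPa against roughly 1 MPa for the sap, enough for plasmolysis, and withdrawal of the signal excludes the wall.

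I also ask whether anything saturates or lags. GFP matures within roughly an hour and myristoylation occurs during translation, so 20 hours is ample. Uneven plasmid delivery with a 35S promoter could overload targeting in some cells, plausibly explaining the internal signal in one in ten, but that would tend to obscure the peripheral pattern rather than create it.

I would report OsCPK18-GFP at the plasma membrane of transiently transformed onion epidermis, with exclusively peripheral signal in about 90% of expressing cells (about 90 of 100, three bombardments) and additional internal signal in about 10%. I'd show the plasmolysed cells and GFP-only control alongside.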